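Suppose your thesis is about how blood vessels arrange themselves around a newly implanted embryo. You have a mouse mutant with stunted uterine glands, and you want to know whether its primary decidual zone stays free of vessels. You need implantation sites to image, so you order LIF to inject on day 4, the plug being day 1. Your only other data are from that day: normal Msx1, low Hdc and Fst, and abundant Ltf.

You may have nothing to image. Those transcripts indicate a sluggish progesterone response, and LIF needs a primed uterus. But sluggish can mean merely late. Profile day 5, and if it resembles a normal day 4, inject then. Should vessels invade the zone, ask whether longer priming keeps them out. Hold both genotypes in diapause by ovariectomy and daily progesterone, restart with estradiol plus LIF, and image at equal times after attachment. We know this delay from just one line, so let your own markers choose the day.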